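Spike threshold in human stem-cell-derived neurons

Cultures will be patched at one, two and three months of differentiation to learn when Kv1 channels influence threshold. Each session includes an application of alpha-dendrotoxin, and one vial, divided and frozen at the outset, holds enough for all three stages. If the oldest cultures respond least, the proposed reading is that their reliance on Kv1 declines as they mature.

Most people would keep to one stock for consistency, but then toxin and cultures age together. Frozen dendrotoxin appears to weaken over weeks when used on mouse cerebellar slices. That experience comes from another preparation, so apply it here as a precaution.

1. Dissolve toxin anew for each stage, ideally from one lot, date it, and use it within about four weeks. This separates maturation from time in storage.

2. Block fast synaptic input and average at least 50 spikes before and during toxin, matching interspike voltage with steady current. Shifts in mouse deep nuclear neurons average only about 1.5 to 4 mV, and a fraction of such an effect is easily lost.

3. Before believing a small response to older or undated stock, compare it with fresh toxin on cells known to respond. Interleave several cells per solution with the same concentration, exposure and perfusion. Consistently smaller responses indicate weakened stock.

4. If it proves weaker or has run out, retest three-month cultures with fresh toxin before claiming a developmental decline.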